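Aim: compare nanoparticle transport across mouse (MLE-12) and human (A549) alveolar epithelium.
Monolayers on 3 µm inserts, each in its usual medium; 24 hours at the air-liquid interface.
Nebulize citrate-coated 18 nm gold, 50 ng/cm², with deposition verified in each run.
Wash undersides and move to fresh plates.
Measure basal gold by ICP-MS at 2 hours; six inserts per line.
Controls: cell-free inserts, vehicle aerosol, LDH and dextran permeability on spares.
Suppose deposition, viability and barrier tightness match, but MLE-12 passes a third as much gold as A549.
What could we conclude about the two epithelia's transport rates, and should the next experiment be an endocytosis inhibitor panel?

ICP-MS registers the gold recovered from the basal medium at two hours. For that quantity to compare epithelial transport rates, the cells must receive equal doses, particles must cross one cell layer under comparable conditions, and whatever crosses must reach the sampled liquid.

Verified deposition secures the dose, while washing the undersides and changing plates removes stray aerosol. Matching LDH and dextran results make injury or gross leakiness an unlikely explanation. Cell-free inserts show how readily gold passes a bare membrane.

One further difference has been observed experimentally and could not be inferred from this plan. After airlift, cells build their own surface liquid, and within a day it can be several times deeper on MLE-12 than on A549. Equal deposits then start at different concentrations and distances from the cells. The deeper-layered culture can pass less gold early and catch up by 24 hours. The evidence is thin, and depth is a plausible but unproven cause of that lag.

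The result would show lower two-hour delivery by the MLE-12 cultures, without establishing slower cellular transport. The inhibitor panel should wait for a depth measurement. On about ten spare inserts per line, separate from the dextran spares, collect the surface liquid at exposure time without rinsing. Depth in µm is ten times the volume in µL divided by the area in cm². In practice, films below about 10 µm need confocal imaging or an upper bound. If depths differ, equalize them and repeat, rechecking the barrier. Inhibitors become worthwhile if the gap persists at matched depth.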